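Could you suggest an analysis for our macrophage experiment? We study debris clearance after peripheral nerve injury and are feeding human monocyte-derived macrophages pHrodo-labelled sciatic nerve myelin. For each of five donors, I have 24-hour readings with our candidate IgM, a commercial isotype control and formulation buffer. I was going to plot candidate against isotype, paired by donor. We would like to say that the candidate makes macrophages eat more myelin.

Make formulation buffer the reference for that claim. An isotype IgM may reduce myelin uptake, which would make your plot flatter a candidate that does nothing. This has only limited support, from microglial cultures, so check it in your macrophages. After background subtraction, compute candidate/buffer, isotype/buffer and candidate/isotype for each donor. Build confidence intervals on the log scale, convert back and show all three. Say "more myelin" only if the candidate/buffer interval exceeds 1, and add "specifically" if candidate/isotype does too. Should isotype/buffer depart from 1, try another nonbinding IgM.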